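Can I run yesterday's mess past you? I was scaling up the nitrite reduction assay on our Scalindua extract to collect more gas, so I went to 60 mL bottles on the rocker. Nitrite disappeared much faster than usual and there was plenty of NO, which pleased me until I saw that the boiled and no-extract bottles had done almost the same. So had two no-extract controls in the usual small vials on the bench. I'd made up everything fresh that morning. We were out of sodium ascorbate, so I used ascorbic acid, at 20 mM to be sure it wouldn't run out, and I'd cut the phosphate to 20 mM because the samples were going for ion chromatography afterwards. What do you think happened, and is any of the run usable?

Almost certainly the ascorbic acid overwhelmed your buffer and reduced the nitrite chemically. Adding 20 mM of the free acid to 20 mM phosphate near neutrality would leave you at roughly pH 4 to 5. There, enough nitrite is present as nitrous acid for ascorbate to reduce it readily to NO. The boiled and no-extract bottles show that no enzyme was needed, and the small vials clear the bottle size and rocker.

Measure the pH of a leftover bottle or the mix, which should settle it in a minute. Open bottles in the fume hood, since NO forms nitrogen dioxide in air. For confirmation, run no-extract vials with the same recipe, with and without neutralisation. If the pH was normal, or the neutralised blank still reacts, remake the stocks and check the mediator concentration, if you use one, and possible metal contamination.

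None of the run is usable as enzyme activity. Subtracting the blanks leaves a small difference between large numbers, and the extract was at the wrong pH anyway. The gas is mostly or entirely chemical NO, so it can't stand in for enzymatic product, particularly for isotope work. I'd skip the ion chromatography, as those samples will have kept reacting. Your unused extract is unaffected.

Next time, bring a fresh ascorbic acid stock to about pH 7 with NaOH, which takes roughly one equivalent, and keep it anoxic because it oxidises faster once neutral. Return to your usual ascorbate concentration, provided it covers the nitrite: each ascorbate can reduce two nitrite to NO. Check the pH of the complete mix before adding extract or nitrite, and again at the end.

With neutralised ascorbate, 20 mM phosphate should be enough for modest nitrite turnover. If the pH drifts, use your usual buffer strength and dilute for chromatography. Run one 60 mL no-extract bottle first, and commit the extract once that stays quiet.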